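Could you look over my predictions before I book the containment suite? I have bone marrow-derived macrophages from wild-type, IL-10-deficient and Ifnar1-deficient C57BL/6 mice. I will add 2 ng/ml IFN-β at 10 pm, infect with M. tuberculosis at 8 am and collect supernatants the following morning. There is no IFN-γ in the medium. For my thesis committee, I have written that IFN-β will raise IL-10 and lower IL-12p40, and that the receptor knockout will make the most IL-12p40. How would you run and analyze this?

Most people would start with the same chain of reasoning, in which interferon induces IL-10 and IL-10 shuts down IL-12. That works when IFN-β arrives within about 2 h before infection. Your cells get it 10 h ahead, so predict higher IL-12p40, a smaller rise in TNF-α, and higher IL-10 as well. Early exposure may prime the cells, although that mechanism is unproven.

Rewrite the knockout prediction too. Without IFN-γ, expect Ifnar1-deficient cells to make less IL-12p40, TNF-α and IL-10 than wild type, and more IL-1β.

The reversal rests on little replication, so build a check into your run.

1. Keep your 10 h condition and add leads of 12, 8, 4, 2 and 0 h. Infect everything at 8 am and harvest 24 h later.
2. Handle any medium change identically across leads and controls, or you will confuse priming with continued exposure.
3. For each lead and genotype, calculate R = concentration with IFN-β and infection ÷ concentration with infection alone. Estimate R, and the lead at which it crosses one, from independent experiments.
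4. Check that the 0 h wild-type wells lose IL-12p40, probably around two thirds of it. Without suppression there, you cannot call a rise elsewhere a reversal.
5. Measure IL-10, TNF-α and IL-1β in the same samples. Expect the most IL-10 with short leads, and expect IL-1β suppression to fade by 12 h without becoming an increase.
6. Compare R between wild-type and IL-10-deficient cells at every lead. Raw differences mislead because the deficient cells start higher. At 0 h, expect weaker suppression in those cells, though some should remain.
7. Assess endogenous interferon by comparing infected Ifnar1-deficient and wild-type cells that received no IFN-β.

Tell your committee that extra p40 will probably come with very little bioactive IL-12p70, and that it would not show protection in mice.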